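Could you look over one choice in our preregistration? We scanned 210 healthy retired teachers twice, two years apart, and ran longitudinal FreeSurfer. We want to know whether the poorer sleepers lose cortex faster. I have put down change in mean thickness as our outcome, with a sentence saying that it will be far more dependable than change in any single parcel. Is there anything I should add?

Your sleep correlation depends on real differences in thinning between people, and averaging shrinks those about as much as it shrinks noise. Expect the mean to match or slightly beat a typical parcel.

Replace that sentence with estimates for each measure. Obtain S, the variance of annual percentage slopes, from comparable adults scanned at least four times over more than four years. Obtain E by halving the variance of percentage differences between rescans days apart. Your two-year reliability is S/(S + E/2), and it will probably be low. Repeat this with several source cohorts, because rankings transfer poorly.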